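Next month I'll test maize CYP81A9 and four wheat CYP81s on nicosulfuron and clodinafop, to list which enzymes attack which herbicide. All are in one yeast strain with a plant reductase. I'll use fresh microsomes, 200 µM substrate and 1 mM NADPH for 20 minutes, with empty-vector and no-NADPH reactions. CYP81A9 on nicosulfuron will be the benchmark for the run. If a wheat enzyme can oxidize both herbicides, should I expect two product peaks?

You are asking two questions of the assay, and your benchmark answers for only one. How readily a reaction shows up depends on the substrate and the setup together. A preparation that gives ample product from one compound can leave another's below detection, even though the same enzyme would reveal it under other conditions. Which setup suits which compound has to be learned by experiment.

For nicosulfuron, you have the right one. Microsomes can show its hydroxylation when intact yeast show none, probably because the cells absorb it poorly, so look for m/z 427. Clodinafop can go the other way: some wheat CYP81s give nothing in microsomes but small amounts of oxidized product in day-long cultures. It isn't known whether the longer incubation accounts for that. You could therefore see just one peak from an enzyme that attacks both, with every control behaving, and your list would understate its range.

Keep the nicosulfuron arm, extending to 120 minutes if you need to look for weak activity. Give clodinafop its own positive control if you can obtain an enzyme known to oxidize it. Unless that works in your microsomes, enter each clodinafop blank as unresolved, even with expression confirmed. Then induce fresh cultures of those strains and of empty-vector yeast, feed them clodinafop for 24 hours, and compare the supernatants by LC–MS before marking any enzyme inactive.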